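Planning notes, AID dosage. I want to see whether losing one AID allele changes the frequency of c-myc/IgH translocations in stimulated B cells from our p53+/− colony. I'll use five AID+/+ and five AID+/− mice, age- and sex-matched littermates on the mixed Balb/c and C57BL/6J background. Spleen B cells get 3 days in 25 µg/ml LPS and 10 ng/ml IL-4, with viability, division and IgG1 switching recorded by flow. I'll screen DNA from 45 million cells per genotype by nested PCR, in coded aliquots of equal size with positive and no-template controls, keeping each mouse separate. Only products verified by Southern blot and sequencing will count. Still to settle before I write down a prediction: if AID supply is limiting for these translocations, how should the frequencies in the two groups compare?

AID initiates the breaks at both IgH and c-myc. If its supply is limiting, losing one allele should reduce lesions at both loci, and therefore the chance that two breaks coincide and join.

The p53+/− background could obscure this if it drove translocations to a ceiling independent of AID dose. However, reduced p53 mainly lets damaged cells persist, without supplying the initiating breaks. The events remain rare, and both groups share the genotype, so masking is unlikely. Strain modifiers may add scatter, but would have to track the AID allele and rival a halving of gene dose to reverse the comparison. Littermates balance unlinked modifiers on average, and such a strong linked effect is unlikely. Altered proliferation or survival would also have to be substantial, and would show in the flow measurements.

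The prediction is therefore a lower translocation frequency in AID+/− cells than in AID+/+ cells, probably with a more modest fall in IgG1 switching. As a rough guide, halving AID would give half the frequency if one break is limiting, or about a quarter if both scale independently with dose, although the exact ratio isn't fixed by the hypothesis. Similar frequencies, given enough verified events, would argue against AID being limiting over this range.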